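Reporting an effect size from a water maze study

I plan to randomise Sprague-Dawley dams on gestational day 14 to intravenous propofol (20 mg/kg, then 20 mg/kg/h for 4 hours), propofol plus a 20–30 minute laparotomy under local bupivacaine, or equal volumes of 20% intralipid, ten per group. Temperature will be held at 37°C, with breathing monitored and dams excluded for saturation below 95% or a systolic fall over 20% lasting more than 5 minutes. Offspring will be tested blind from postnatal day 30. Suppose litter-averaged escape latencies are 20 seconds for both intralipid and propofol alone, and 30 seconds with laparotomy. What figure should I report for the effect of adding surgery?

Comparing the two propofol groups isolates the addition of surgery, because both receive the same four-hour anaesthetic. Propofol could cause carbon dioxide retention or metabolic disturbance, but this would have to be substantially worse in operated dams to explain the gap. Identical dosing, temperature control and the saturation and pressure limits make that unlikely, and propofol alone left latency unchanged from intralipid.

Report a 10-second increase in mean escape latency (30 versus 20 seconds, or 50% longer) for adding laparotomy under local bupivacaine to propofol. Include a 95% confidence interval calculated from litter means, with ten litters per group less any exclusions.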